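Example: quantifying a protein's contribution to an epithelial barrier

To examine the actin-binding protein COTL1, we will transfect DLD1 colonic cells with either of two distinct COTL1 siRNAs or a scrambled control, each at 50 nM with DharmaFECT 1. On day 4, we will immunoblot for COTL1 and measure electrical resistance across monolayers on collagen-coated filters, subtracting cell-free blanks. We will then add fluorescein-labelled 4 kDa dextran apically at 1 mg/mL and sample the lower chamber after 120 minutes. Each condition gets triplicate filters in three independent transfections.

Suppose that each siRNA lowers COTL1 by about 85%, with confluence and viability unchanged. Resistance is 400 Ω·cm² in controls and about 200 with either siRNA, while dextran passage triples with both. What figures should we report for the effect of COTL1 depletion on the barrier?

Before assigning these numbers to COTL1, I should consider whether the siRNAs could loosen junctions by silencing something else. At 50 nM, seed-mediated off-target effects are realistic, and a scrambled control doesn't reproduce them. However, they depend on sequence. Two distinct siRNAs, assuming they don't share a seed, would each have to hit unintended barrier genes and happen to produce the same changes in both resistance and dextran passage. Their shared 85% depletion of COTL1 is a much likelier explanation. Rescue with a resistant construct would strengthen the case, but I don't need it to report this result.

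I also wonder whether the leak could simply reflect missing or damaged cells, since small gaps conduct a lot. Confluence and viability are unchanged, though, and the control receives the same lipid and RNA dose. A blank-subtracted 200 Ω·cm² still represents a substantial barrier. Nor does it trouble me that conductance doubles while dextran passage triples, because small ions and 4 kDa dextran sample the paracellular pathways differently.

I would report that about 85% depletion of COTL1 lowers resistance by about 50%, from 400 to 200 Ω·cm², and increases 4 kDa dextran passage about threefold over 120 minutes, relative to scrambled controls on day 4. I would give each siRNA's values separately, with variation across the three transfections, and conclude that COTL1 supports the barrier to both ions and larger solutes in DLD1 monolayers.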